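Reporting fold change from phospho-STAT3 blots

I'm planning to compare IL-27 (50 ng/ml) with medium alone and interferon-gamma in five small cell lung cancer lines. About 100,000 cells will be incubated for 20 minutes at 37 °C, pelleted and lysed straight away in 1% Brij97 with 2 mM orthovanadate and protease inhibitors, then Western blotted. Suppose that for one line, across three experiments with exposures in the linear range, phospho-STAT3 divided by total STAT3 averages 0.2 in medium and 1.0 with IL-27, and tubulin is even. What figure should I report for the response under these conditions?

Report a fivefold increase in phospho-STAT3 relative to total STAT3, compared with medium alone, after 20 minutes with 50 ng/ml IL-27 in that line.

The figure is 1.0 divided by 0.2. Dividing by total STAT3 accounts for the amount of protein available to be phosphorylated, even tubulin supports comparable loading, and exposures in the linear range make the ratio meaningful. No further tubulin correction is needed.

Could a single time point have missed the response? That would matter if you were calling a line unresponsive or claiming to have measured its maximum. Here the response is clear, and 20 minutes lies within the usual window for cytokine-driven STAT3 phosphorylation, roughly 15 to 30 minutes. A higher peak earlier or later would not change the value at the time you specify.

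Show the three paired experiments and their spread alongside the average. You could write: “IL-27 increased the phospho-STAT3/total STAT3 ratio fivefold over medium at 20 minutes (mean ratios 1.0 and 0.2, n = 3).”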